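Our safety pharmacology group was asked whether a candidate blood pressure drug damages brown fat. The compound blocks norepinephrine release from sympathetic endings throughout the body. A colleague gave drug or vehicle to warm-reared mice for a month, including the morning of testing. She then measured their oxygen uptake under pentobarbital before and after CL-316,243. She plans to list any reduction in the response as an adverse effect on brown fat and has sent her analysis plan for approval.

A quick reading could blame the drug for damaging tissue that is healthy. With sympathetic transmission blocked, anesthetized mice may be unable to deliver the oxygen that stimulated fat demands, while vehicle controls cope. This concern is extrapolated from sparse evidence in sympathectomized mice, so she should check it directly.

The main endpoint should come from conscious animals. After weighing, house them singly at 33 °C for 90 minutes. Use a saline injection to gauge handling, allow everyone the same recovery time, and inject CL subcutaneously at 1 mg/kg. Take mean energy expenditure over about 40–180 minutes, clear of injection spikes, minus the resting baseline. Analyze this with `treatment * sex + body mass`, and inspect activity.

Then test fresh collagenase-digested brown fat, where blood supply is irrelevant. Measure basal respiration and add 1.25 µM CL, 1 µM oligomycin, and 10 µM FCCP in order, swapping chambers between paired runs. If respiration, depot weight, UCP1, and respiratory chain proteins are preserved, a weak whole-animal response should not be listed as brown fat damage.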